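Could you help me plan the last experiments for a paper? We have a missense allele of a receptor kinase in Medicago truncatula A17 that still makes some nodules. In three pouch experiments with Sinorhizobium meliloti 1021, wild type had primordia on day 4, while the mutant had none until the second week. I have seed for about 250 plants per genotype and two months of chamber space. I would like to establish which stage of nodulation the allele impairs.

Spend that seed on a comparison between 1021 and Sinorhizobium medicae WSM419. Strain 1021 is a suboptimal partner for A17, and it can make a weak allele appear to fail early, concealing defects further on. Your punctual wild type does not exclude this, and a fourth run would only describe the same pairing again.

1. Grow both genotypes under low nitrogen and inoculate them with each strain separately, on the same day and at equal density. Reserve plants for each harvest, using pots for the late ones. Add a null allele if you have one.
2. Around day 3, score root hair curling and infection threads with lacZ- or GUS-marked bacteria. Threads can be faulty even where primordia arrive on schedule.
3. Near days 4, 10 and 18, count primordia, white nodules and pink nodules separately.
4. Compare mutant with wild type within each strain, then test the genotype-by-strain interaction. This is the deciding analysis, because it asks whether the defect changes with the partner.
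5. At three weeks, measure acetylene reduction as nanomoles of ethylene per milligram of nodule per hour. Give the pink fraction too, since a few nodules may fix well while most stay white.
6. At four weeks, section pink WSM419 nodules. Look for too few uninfected cells, disorganized symbiosomes and excess starch.
7. At eight weeks, dry and weigh the shoots.

If primordia are late with both partners, attribute that delay to the allele under your conditions. If the lag shrinks or disappears with WSM419, report it as strain-dependent and base your stage assignment on the defects that persist with both.

The evidence for this effect is narrow and its mechanism is unknown, so your allele may behave either way. The parallel inoculation will tell you which.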